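A total overstates the thing it is named after whenever other things contribute to it. Arginine-rich histone, a preparation of DNA-packaging proteins, is traditionally weighed out as histone H3. Yet related histones purify with it and can make up most of the powder, so the H3 dose is exaggerated. No balance, however precise, can tell the intended contributor from its companions.

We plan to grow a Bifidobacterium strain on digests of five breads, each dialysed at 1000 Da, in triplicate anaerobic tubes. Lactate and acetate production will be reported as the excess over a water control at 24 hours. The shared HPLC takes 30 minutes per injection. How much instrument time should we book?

The booking assumes that one reading per tube can be assigned to one source. Final acid corresponds to the weighed powder, bacterial product to H3, and any acid from the bread to the companion proteins. Water supplies no bread acids, so production would be overstated. Such carryover occurs in stool fermentations of dialysed foods and should be suspected here.

Unlike histones, the contributors are identical molecules, so they must be distinguished by when they appear. An endpoint excess alone doesn't establish production, and each bread needs its own baseline.

1. Book 18 hours for 36 injections, covering 15 bread tubes and three controls twice each. Add time for standards.
2. Take the water controls through digestion and dialysis.
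3. Sample every tube immediately after inoculation, centrifuge promptly and freeze the supernatant.
4. Compare starting concentrations with the controls, acid by acid, to check for carryover.
5. Report each tube's 24-hour value minus its starting value, less the mean change in the controls.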